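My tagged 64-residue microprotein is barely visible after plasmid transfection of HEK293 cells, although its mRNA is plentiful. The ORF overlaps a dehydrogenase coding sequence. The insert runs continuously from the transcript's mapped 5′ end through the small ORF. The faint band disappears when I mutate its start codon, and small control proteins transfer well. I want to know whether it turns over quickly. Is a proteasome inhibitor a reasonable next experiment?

Go ahead with the inhibitor experiment. Treat parallel cultures with MG132 or vehicle for about four hours, then compare microprotein and mRNA, including a known short-lived protein as a control. An internal ORF trimmed to its Kozak context can mimic instability, because losing native upstream sequence can let ribosomes pass its start. Your insert already includes everything from the transcript's 5′ end, so there is no missing leader to restore. Accumulation without a rise in mRNA would support proteasomal turnover, which you can follow up with a chase to estimate half-life.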